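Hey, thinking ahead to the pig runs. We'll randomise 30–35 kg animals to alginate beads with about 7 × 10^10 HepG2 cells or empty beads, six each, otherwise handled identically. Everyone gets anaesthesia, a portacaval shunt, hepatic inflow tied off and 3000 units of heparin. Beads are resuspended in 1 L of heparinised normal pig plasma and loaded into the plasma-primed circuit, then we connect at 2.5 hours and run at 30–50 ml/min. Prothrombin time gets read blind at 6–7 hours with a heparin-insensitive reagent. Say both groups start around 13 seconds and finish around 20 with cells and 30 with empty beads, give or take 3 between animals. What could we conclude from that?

My first thought is that a litre of normal plasma, plus the prime, is a substantial dose of clotting factors for a pig whose own plasma volume is roughly 1.5 litres. It should slow the rise in prothrombin time. But both groups receive it on the same schedule, so explaining a ten-second gap would require a large, consistent imbalance in the amount delivered. With matched beads and circuits, I see no reason for one.

I also wonder about heparin, because its effect could vary as the liver fails. The doses are matched, though, and the reagent is insensitive to it within its stated range. Residual interference is unlikely to produce ten seconds in one group alone.

Taking three seconds as the standard deviation, six animals per group gives a standard error on the difference of about 1.7 seconds. The 95% interval is therefore roughly 6 to 14 seconds. The timing is plausible too, since factor VII has a half-life of only a few hours, and prothrombin time becomes sensitive to modest differences once factors are depleted.

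I would conclude that the cells lessened the deterioration in clotting, with a rise of about 7 seconds against 17 in controls. That is a real treatment effect beyond the plasma, beads and circuit, although clotting remains abnormal. Factor secretion by the HepG2 cells is a plausible explanation, but separating it from reduced consumption would take human-specific factor assays, and this result alone would not establish a survival benefit.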